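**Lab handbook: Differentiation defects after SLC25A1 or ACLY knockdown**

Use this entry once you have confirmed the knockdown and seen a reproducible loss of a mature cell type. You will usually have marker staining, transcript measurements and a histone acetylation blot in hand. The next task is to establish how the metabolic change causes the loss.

1. **Do not rely on ACSS2 plus acetate for rescue.** Total acetyl-CoA can rise without restoring fate. In SLC25A1-depleted airway basal cells, expect ciliation to drop further.

2. **Replace the depleted protein.** For SLC25A1, compare wild type with equally expressed, transport-dead R282H to isolate the role of transport.

3. **Resupply citrate when export is blocked.** Express SLC13A5 if it is absent, because citrate needs an importer. Test with and without citrate, and confirm uptake. Airway rescue is partial, and the route still requires ACLY.

4. **Record the medium's acetate content.** Your baseline may already be saturating.

5. **Vary ACSS2 and acetate separately in control and knockdown cultures.** Substitution depends on cell type, and harm could reflect overexpression. Distinct acetyl-CoA pools are only an inference.

6. **Score early lineage chromatin and final cell identity.** Bulk metabolite levels cannot demonstrate rescue. Include another lineage to catch a general block.

7. **Interpret the conditions together.** Citrate rescue and matching knockdown defects support the citrate-ACLY route even when acetate fails.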